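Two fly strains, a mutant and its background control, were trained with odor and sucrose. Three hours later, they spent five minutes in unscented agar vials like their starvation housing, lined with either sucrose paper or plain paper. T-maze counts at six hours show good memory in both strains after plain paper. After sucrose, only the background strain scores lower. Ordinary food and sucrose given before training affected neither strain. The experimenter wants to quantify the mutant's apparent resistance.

Sugar given in maze tubes or with a novel odor can make normal memory look resistant. These flies received it in unscented housing-type vials, and the background strain responded, so the ordinary comparison holds.

Each test gives P = (rewarded-odor choices − other choices)/total, averaged over reciprocal pairings. Handling and decay affect both treatments, so D = P(plain) − P(sucrose) isolates each strain's response to sugar. The mutant's resistance is therefore D(background) − D(mutant). Estimate this strain-by-treatment interaction with its confidence interval. An interval wholly above zero supports reduced sensitivity to sugar re-exposure.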